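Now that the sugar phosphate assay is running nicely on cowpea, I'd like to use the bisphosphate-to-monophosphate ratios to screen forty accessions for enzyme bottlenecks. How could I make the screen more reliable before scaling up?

I'd first run a pilot on about six contrasting accessions, with six plants each, sampled on two separate days. That shows whether the rankings repeat and how much replication you need.

Standardise sampling above all, because these pools turn over in seconds. Use leaves of the same developmental stage, give them 20 to 30 minutes at fixed light, CO2 and temperature, and freeze-clamp without shading. Record assimilation just beforehand if possible. For the full screen, use randomised blocks across days and extraction batches, with two reference accessions in each and a pooled extract every eight to ten injections.

Check spike recovery and dilution linearity across the pilot accessions, since matrices can differ. Spike some samples with FBP and SBP alone to reveal hydrolysis, which distorts both sides of the ratio.

In some species, inactive SBP or a lookalike compound inflates SBP:S7P, which standards won't reveal. To check cowpea, follow 13CO2 labelling for an hour in each pilot accession. If SBP plateaus well below S7P, count only each pool's labelled fraction, measured per accession. Without labelling, treat SBP:S7P as unvalidated.

Analyse log ratios and inspect the individual pools too. FBP:F6P also needs care, because much of the F6P lies outside the chloroplast. A high ratio with low RuBP and low assimilation makes a good candidate, but doesn't prove that the enzyme limits flux. Regrow the extremes and confirm with A/Ci curves and initial and fully activated enzyme activities, freezing spare tissue for these at each harvest.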